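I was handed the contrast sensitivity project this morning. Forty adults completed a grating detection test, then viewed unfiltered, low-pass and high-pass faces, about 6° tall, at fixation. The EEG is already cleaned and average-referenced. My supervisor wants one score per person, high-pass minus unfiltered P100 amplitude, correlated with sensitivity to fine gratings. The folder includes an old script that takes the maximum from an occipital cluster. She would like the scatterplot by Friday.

The correlation only makes sense if both terms in my subtraction are P100s. With faces this small and central, the high-pass response may point downward at O1, Oz and O2. The script would then grab a window edge or a rebound, and I could be correlating sensitivity with a scoring error. Removing Oz alone wouldn't rescue it.

So I'll take everything from PO7 and PO8. Other labs' findings are mixed, which means I need to see our own data first: five electrodes, each condition separately, plus maps around 100 ms. The all-faces average could look fine while hiding a reversal. A site qualifies by peaking positively in every condition, and I'll settle that before seeing any correlations.

I can't assume that high-pass will be weaker or stronger, or earlier or later, since reports conflict. I'll try 60 to 140 ms and push the end out for all conditions if any peak crowds it.

Then I'll extract each person's highest local maximum per condition and site, check that it comes before the P7/P8 N170, and examine missing peaks for reversal. Only then will I subtract within each hemisphere, average the two differences and correlate.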